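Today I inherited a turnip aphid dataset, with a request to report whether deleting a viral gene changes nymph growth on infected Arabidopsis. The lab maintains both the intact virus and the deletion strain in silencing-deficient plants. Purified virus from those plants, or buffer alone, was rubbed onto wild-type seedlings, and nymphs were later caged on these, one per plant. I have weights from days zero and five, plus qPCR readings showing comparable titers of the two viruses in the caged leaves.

The mention of silencing-deficient plants made me check where the insects actually fed. When such plants are used to bring two viruses to the same titer during an aphid assay, the mutation can swap feeding deterrence for toxicity. Equal weights might then conceal a real effect of the gene, and I would want feeding traces and growth after transfer to healthy plants.

In this case the mutants only supplied the inoculum. Every aphid fed on a wild-type plant, and titers were comparable in those very leaves. The host mutation had no opportunity to alter the aphids' food, so I can do the ordinary analysis.

I will subtract the natural log of starting weight from that of final weight and divide by five. With one nymph per plant, each value is a replicate. I will compare each infection with buffer, then estimate the difference between the viruses with its confidence interval. A clear difference means that the deletion affects growth, and a narrow interval around zero means that any effect on growth is small.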